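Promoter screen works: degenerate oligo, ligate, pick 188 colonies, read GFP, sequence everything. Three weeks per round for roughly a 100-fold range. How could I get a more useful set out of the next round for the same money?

Sequence after choosing, and spend the savings on screening more colonies. Random libraries usually contain many weak, redundant promoters, so pick about 380, including some visibly bright ones under blue light. Choose 48 evenly spaced in log GFP/OD, retest in triplicate beside a reference promoter and empty vector, and sequence the most reproducible 24. Retransform the final dozen to confirm their strengths.

Use your existing sequences to redesign the oligo too, restricting degeneracy at positions where changes mostly killed activity. For a wider range, ligate strong-biased and weak-biased oligos separately, checking first that autofluorescence isn't setting your lower limit. If matched ligations repeatedly give fewer strong-biased colonies, with sequences skewed from your design, the strongest promoters may be killing their hosts. Extra picking won't recover those, though a single-copy vector might.

If the aim is a predictive model, keep sequencing everything, including inactive variants, but price pooled, indexed amplicons against Sanger.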